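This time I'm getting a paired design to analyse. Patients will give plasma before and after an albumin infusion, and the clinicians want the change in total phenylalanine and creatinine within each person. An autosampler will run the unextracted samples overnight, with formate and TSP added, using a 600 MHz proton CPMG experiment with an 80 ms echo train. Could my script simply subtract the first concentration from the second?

Pairing only cancels a bias that stays put. Protein makes metabolite peaks broader and smaller, enough for phenylalanine to read a third low, and this design changes the protein between draws. A deeper signal loss after infusion could pass for a real fall. TSP also loses area with albumin, so I'll have the script scale to formate.

The extra width tells me how much to restore in each tube. I'll put a protein-free standard in the queue, matched in conditions and carefully shimmed, and fit full half-height widths in Hz. The script needs three lines:

s = formate width in plasma − formate width in standard

b = analyte width in plasma − s − analyte width in standard

total = visible concentration × (0.567 × b + 0.9984)

The first line handles shim changes through the night. Resolved peaks should finish within about 10% of their totals, while buried or absent ones get flagged for a different assay. A pooled factor would miss the very difference that worries me, so I'll correct each draw individually and subtract afterwards.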